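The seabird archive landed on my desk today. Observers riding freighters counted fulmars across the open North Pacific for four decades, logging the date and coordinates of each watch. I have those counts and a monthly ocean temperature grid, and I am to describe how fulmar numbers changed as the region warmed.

That request assumes the water under the observers warmed too. But the shipping companies chose the tracks, and a gradual east–west shift could outweigh decades of warming. My usual latitude and month terms would miss it. Atlantic plankton routes can even cool inside a warming province. I don't know whether that carries over here, and movement toward warmer water would exaggerate the trend instead.

So I need two tables from the same grid. One will hold every cell and month in the region. The other will hold only those with watches, binned and weighted like the bird counts. Both get the model temperature = month effect + a × centered latitude + b × year + error. The comparison that matters is between the two values of b, with their intervals. Matching seasonal cycles wouldn't settle it.

If they diverge, I'll plot watch longitude by year and refit on consistently visited cells. If the gap persists, I'll describe fulmar change along these tracks only and leave its cause open.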